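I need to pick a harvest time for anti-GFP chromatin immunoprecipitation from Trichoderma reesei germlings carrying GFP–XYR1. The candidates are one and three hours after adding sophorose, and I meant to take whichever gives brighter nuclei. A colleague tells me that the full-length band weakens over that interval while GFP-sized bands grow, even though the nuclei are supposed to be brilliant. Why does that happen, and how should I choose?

That band shift does occur in non-denaturing extracts. Probably the cells degrade XYR1 and spare GFP, but breakage during extraction or in vacuoles remains possible. Brightness could therefore reflect fragments, while a weak band could reflect handling. Image at both times, split each culture between your normal extraction and immediate hot SDS lysis, and compare them on one anti-GFP blot. If SDS gives mostly intact fusion both times, choose by nuclear brightness. If fragments stay prominent, go by whole-cell abundance and harvest when the full-length band in the SDS lanes is stronger.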